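To a protein chemist, the smallest change usually seems the safest. Consider, though, HCF-1, which the enzyme OGT both cleaves and decorates with sugars. A subtle substitution that prevents cleavage also lowers sugar attachment, probably by holding the enzyme captive. Preventing OGT from docking at that site stops cleavage without this side effect.

Small changes also mislead with DTX2, an enzyme that attaches ubiquitin to proteins. Two substitutions in its recognition domains impair its action on a substrate, while discarding those domains does not. The altered domains possibly interfere with what remains. Both examples show that a part can lose its intended function and still have effects.

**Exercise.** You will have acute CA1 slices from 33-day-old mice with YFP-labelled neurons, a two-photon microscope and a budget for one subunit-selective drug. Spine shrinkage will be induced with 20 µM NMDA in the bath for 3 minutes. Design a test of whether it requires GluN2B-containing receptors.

**Solution.** Any drug gives you an altered receptor that is still present, so list the interactions that survive. An allosteric inhibitor resembles the substitutions above: one function, ion flow, is impaired, but the structure stays and agonist still docks. A competitive antagonist is closer to the HCF-1 docking mutant, since it prevents the initial encounter.

The direction of error must come from neurobiology. Shrinkage requires agonist binding and the GluN2B tail, but not current. So whereas the substitutions suggest requirements that don't exist, allosteric inhibition hides one that does.

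Reject Ro 25-6981, under which spines shrink normally even with the receptor response halved. Choose conantokin-G, which competes at GluN2B's glutamate site. Expose slices to 2 µM peptide or vehicle for 40 minutes beforehand and during all imaging. Collect 30 minutes of baseline, apply NMDA, and compare baseline-normalised spine fluorescence at 50–60 minutes. Dependence on GluN2B will appear as a much smaller loss with the peptide.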